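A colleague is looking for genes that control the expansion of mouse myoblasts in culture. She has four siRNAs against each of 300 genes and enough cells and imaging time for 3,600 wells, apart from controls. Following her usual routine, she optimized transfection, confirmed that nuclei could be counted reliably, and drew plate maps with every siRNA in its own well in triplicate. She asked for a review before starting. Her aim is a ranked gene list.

The assay preparation is sound, but the layout spends the whole budget on the original sequences. The largest error in an siRNA score usually comes from what that sequence does to unintended transcripts. Triplicates measure that bias more precisely without removing it, and she would have no wells left to challenge her hits.

She should instead put equal amounts of a gene's four siRNAs into one well, keeping her optimized single-siRNA concentration as the total, for example 20 nM. Such a mixture can score genes as reproducibly as the average of four separate wells, plausibly because it dilutes each sequence's side effects. Two independent transfections then need only 600 wells. The second provides quality control, and a third is of little use if they agree.

For analysis, she should transform each count as y = log2(count + 1). Using the library wells on the same plate, she then computes z = (y − median)/(1.4826 × median absolute deviation), averages the two z values per gene, and ranks them. This presumes that most of her genes barely affect growth, which she should consider if they were handpicked.

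Some of the freed wells should test the format itself. Labs disagree about pooling, and the limited evidence from human cells may not transfer to myoblasts. She can screen a subset in both formats, twice each, and build a reference by averaging another supplier's independent siRNAs against those genes. Both formats will probably correlate weakly with it. Bootstrapping the difference in correlation over genes will show whether singles have a clear advantage. Without one, she should keep the pools.

The remaining wells should go to fresh sequences, starting with her strongest candidates and keeping each siRNA separate so that she can interpret it. A gene becomes credible when unrelated sequences give the same phenotype.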